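An inhibition curve that flattens at 35% never reaches 50%, however much antibody is added. An HIV antibody with such curves is scored as inactive under the customary half-inhibition rule, even when it shares the specificity that makes its donor's plasma broadly neutralizing.

Models of the nucleus suffer a comparable loss when infrequent DNA contacts between chromosomes are dismissed as noise. Collectively those contacts determine where chromosomes lie, and a model built without them misplaces the chromosomes. In each case, an entry requirement that suits the commonest picture of a positive shuts out one kind of real signal.

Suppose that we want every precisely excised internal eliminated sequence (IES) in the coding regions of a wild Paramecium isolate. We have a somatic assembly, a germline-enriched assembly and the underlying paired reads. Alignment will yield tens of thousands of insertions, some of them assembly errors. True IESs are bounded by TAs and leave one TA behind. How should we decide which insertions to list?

The tempting entry requirement is that one TA-bounded deletion must restore the somatic sequence. The counterpart of the low plateau or the rare contact is then the tandem pair. Two IESs with only a few retained bases between them align as one insertion and generally fail together, so an interrupted exon could be listed as IES-free. Merely tolerating mismatches would admit errors and still count two elements as one.

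Use the strict filter as a first pass. Then collect its failures and any further somatic sites with excess read-alignment ends. Find two nearby TAs at each junction, and seek them with the same spacer inside the germline segment. Record two IESs when both parts are TA-bounded, each reaches about 26 bp, and removing both gives the somatic sequence exactly. This procedure is unbenchmarked and AT-rich DNA invites chance matches, so demand reads across the spacer and outer junctions.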